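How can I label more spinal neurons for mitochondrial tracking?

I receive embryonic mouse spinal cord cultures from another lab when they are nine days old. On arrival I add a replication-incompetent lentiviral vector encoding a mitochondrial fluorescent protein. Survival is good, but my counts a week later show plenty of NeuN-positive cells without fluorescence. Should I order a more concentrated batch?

**Best answer:** Your neurons have had nine days to lay down extracellular matrix before meeting the vector. That hyaluronan-rich mesh seems to restrict particle access, and a stronger batch would face the same obstacle.

Try loosening it with bovine testicular hyaluronidase. Make a fresh 90 U/mL solution in complete medium and warm it. For a 300 µL well, keep 200 µL of the old medium minus your vector volume, pipette in 100 µL of enzyme, and follow with vector. Rock the plate, then leave that 30 U/mL mixture alone for two days or more before feeding. Repeat your NeuN counts a week after dosing.

You would be extrapolating from limited rat cortical evidence, so include wells at 0 and 10 U/mL. Expect better coverage without noticeable cell loss at 10–30 U/mL, but verify survival with propidium iodide and Hoechst three and seven days later. Much higher doses kill cells. Also check that mitochondrial movement and neurite shape are unaffected, and skip the enzyme if you need perineuronal nets preserved.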